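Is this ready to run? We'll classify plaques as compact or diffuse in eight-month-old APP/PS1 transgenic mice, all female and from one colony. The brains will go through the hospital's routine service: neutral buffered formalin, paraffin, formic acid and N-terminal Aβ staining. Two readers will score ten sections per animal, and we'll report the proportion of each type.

Sex differences in amyloid load often complicate such work, but an all-female cohort avoids that. I'd hesitate because one of your categories looks just like poor preservation. Whenever processing can turn one class into a likeness of the other, even readers who agree perfectly will miscount.

In APP knock-in mice, paraformaldehyde followed by formic acid pushes plaques towards a diffuse look, although human plaques tolerate similar treatment. Weak fixation of fast-forming deposits is a possible reason. Buffered formalin probably behaves likewise, so your diffuse fraction could be inflated, though in APP/PS1 that remains a suspicion.

Compare fixatives before you start. Bouin's fluid gives solid plaques in knock-ins, so perfuse a few of your mice with saline and immediately immerse one hemisphere in Bouin's for a day, and the other in formalin. Stain and image them alike, and check cores with thioflavin S on adjacent sections without formic acid. If the diffuse fraction falls with Bouin's, use it for the whole cohort.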